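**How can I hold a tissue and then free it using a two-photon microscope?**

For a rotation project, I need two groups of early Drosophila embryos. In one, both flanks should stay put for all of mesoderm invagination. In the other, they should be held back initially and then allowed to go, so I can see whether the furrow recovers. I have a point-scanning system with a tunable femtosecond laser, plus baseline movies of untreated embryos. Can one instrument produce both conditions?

**Best answer:** It can. You might reach for two power levels, but the setting to vary is focal depth.

For the sustained group, target the junction of epithelium and vitelline membrane, which tacks the cells to a stationary support throughout invagination. For the recovery group, target 2–5 μm below the tissue surface. Those sites should resist, break free and permit more normal movement.

In both groups, make a head-to-tail row on each flank, following the curvature to maintain your chosen depth. Reference settings are 1,030 nm, 50 MHz and 40 ms per spot, with about 200 mW at the filled back aperture of a 1.1 NA water lens. Recalibrate if your laser or lens differs.

The groups will look alike at first, since flanks barely move as the furrow begins. Image the whole process and classify each side from a kymograph crossing its row. Measure recovery from the moment ventral movement resumes.

Don't treat depth as a timer. This is a working rule with no calibration curve, and supposedly lasting attachments can also tear.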